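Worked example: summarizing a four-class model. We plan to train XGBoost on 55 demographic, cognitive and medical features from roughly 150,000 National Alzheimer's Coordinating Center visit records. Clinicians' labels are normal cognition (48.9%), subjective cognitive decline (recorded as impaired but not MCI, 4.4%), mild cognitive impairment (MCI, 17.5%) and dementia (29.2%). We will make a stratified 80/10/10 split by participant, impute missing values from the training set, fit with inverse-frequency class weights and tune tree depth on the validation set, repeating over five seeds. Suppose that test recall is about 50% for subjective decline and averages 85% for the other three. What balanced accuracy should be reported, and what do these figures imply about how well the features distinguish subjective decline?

Balanced accuracy averages recall equally across classes, and inverse-frequency weighting gives each class equal total weight in training. Could rarity alone still explain the low recall for subjective decline? The class would have to be outweighed or too sparsely sampled to learn. Weighting removes the first problem, and roughly 5,300 training records (150,000 × 0.8 × 0.044) make the second unlikely.

Report a balanced accuracy of (50 + 3 × 85)/4, or **about 76%**, alongside the individual recalls. Subjective decline is recognized at twice the 25% rate of uniform guessing, but half its visits are missed. These features distinguish it only partly, probably because it overlaps with normal cognition and MCI.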